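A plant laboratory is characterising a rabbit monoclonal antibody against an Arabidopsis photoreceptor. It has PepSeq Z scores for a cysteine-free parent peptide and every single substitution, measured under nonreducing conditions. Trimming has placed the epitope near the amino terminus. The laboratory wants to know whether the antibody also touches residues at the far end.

In PepSeq, an introduced lone cysteine tends to reduce enrichment wherever it sits, while other flanking changes can move scores widely in either direction.

**1. What should the distant variants show if there are no extra contacts?**

The cysteine variants should mostly fall below the parent, despite the appealing idea that dimers would improve capture. The others should scatter without a trend by amino acid. A flat profile is therefore the wrong baseline.

**2. How can the laboratory establish the right baseline?**

It should sort flanking variants by the residue introduced and calculate the median of cysteine-variant Z divided by parent Z. The spread of the remaining variants measures context effects. This also checks the cysteine expectation, which has limited support across antibodies.

**3. Would a distant position that loses signal only with cysteine count as a contact?**

It would not. A critical position loses binding with most replacements, for example mean Z below 5 for at least 12 of 19 when the parent is strongly enriched. It should also agree with the trimming map.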